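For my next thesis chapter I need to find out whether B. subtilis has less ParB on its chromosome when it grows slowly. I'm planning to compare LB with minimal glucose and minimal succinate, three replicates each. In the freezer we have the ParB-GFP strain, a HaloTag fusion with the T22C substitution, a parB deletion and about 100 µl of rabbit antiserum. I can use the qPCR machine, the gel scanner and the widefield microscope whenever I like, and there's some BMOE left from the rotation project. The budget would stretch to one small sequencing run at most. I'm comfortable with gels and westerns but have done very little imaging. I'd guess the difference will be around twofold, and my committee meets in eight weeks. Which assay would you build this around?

I'd build it around anti-ParB ChIP-qPCR. T22C cross-linking reports gate closure, and much of the chromosome-bound ParB appears to have an open gate, so expect near-background dimer in all three media. Blocking CTP hydrolysis won't help, because clamps then also accumulate closed off DNA.

Pilot for two weeks, checking the antiserum by western and ChIP, with the deletion or, ideally, a borrowed parS-free strain as background. Then run all three media together on three days, using untagged wild type, since tags can reduce enrichment. Harvest at OD600 0.2 to 0.3, match cell densities and fix with formaldehyde. Measure percent input at each parS, its flanks and a distant locus. Twofold should be detectable if replicates are tight.

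Measure total ParB and ori/ter ratios too, since slow growers have fewer origins. Check the result by imaging the fraction of ParB-GFP in foci. Skip the sequencing unless spreading differs between media, in which case integrate ChIP-seq signal over whole enriched regions, ideally with a spike-in.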